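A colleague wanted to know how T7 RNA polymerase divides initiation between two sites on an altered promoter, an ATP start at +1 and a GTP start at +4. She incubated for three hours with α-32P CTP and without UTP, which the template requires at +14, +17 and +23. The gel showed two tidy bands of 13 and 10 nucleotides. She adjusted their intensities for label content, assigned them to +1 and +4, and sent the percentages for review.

Identify the 13-mer's 5′ end by repeating the reaction with γ-32P GTP as the sole label. Only chains begun at +4 should carry it, so signal in the 13-mer means that downstream RNA has passed the first stop, through misincorporation or contaminating UTP. Do not treat with phosphatase, and include an inactive-enzyme control for kinase activity. Label another reaction with γ-32P ATP. Signal there supports +1 initiation but does not show that the band is pure.

The concern comes from listing every length as stop position minus start position. The +1 start gives 13, 16 and 22 nucleotides, while +4 gives 10, 13 and 19. The whole upper band could thus come from +4, however tidy it looks.

Run a reaction with all four nucleotides alongside. Short bands unaffected by omission are probably abortive. Anything longer than 13 in the omission lane reveals leakage, although finding nothing there does not clear the 13-mer.

Then recalculate. Let r be the 13-mer to 10-mer ratio with γ-32P GTP. Under identical conditions with the CTP label, let S be the 10-mer signal divided by its labeled phosphate count. Downstream RNA is D = S(1 + r), and upstream RNA is U = (13-mer signal − rSn)/m. Here n and m count labeled phosphates in the 13-mers from +4 and +1, respectively. The upstream share is U/(U + D), if further read-through is negligible and turnover is similar.

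Also try purer nucleotides and a shorter incubation. A shrinking upper-band share would fit read-through, whose rate must be measured for this preparation.

A blank ATP lane would not prove that +1 is never used. The start might need so much ATP that the label is diluted beyond detection, or depend on cellular factors. Until the end labels are in, report +1 usage as between zero and the submitted percentage.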